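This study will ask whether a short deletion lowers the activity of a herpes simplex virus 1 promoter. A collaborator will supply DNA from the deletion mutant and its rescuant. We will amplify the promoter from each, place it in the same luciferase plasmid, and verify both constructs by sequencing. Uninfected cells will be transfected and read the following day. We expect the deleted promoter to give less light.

**Scope.** When a mutant and its rescuant are compared as viruses, everything in their genomes enters the experiment. A supplied pair can have the correct target alleles while differing by about a dozen protein-altering mutations elsewhere, so such comparisons call for whole-genome sequencing of the working stocks. Here, the cells receive only the verified promoter in a common backbone. The rest of each viral genome is absent and cannot influence the signal. A standard reporter analysis therefore applies.

**Procedure.**

1. Confirm from the construct sequences that the inserts have the same orientation and ends, and differ only by the deletion.
2. Make three separate preparations of each plasmid, so that the quality of one preparation does not decide the result.
3. Transfect equal amounts into triplicate wells, together with a fixed amount of a second luciferase plasmid to correct for transfection efficiency. Include untransfected wells and a promoterless vector.
4. Run the experiment on three separate days, using a different pair of preparations each day and keeping both constructs on the same plate.
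5. Check that readings lie within the instrument's linear range, and subtract the untransfected signal from each channel.
6. Divide each well's promoter signal by its control signal, take the base-2 logarithm, and average the triplicates.
7. For each day, subtract the intact promoter's value from the deleted promoter's value. Calculate the mean of these differences and its 95% confidence interval using the t distribution, with days as the replicates.
8. Raise 2 to the power of the mean and of each limit to obtain relative activity and its interval.

**Decision.** We will proceed without sequencing the viral genomes, and will take an interval lying wholly below 1 as evidence that the deletion reduces promoter activity in this reporter.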